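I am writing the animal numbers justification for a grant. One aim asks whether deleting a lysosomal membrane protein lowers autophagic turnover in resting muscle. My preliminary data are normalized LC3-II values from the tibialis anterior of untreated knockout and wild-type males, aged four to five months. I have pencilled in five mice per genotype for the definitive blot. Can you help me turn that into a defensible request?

Your present values describe the size of the LC3-II pool, so a power calculation based on them would address the wrong quantity. You need to detect a genotype difference in how much LC3-II accumulates when colchicine blocks its turnover. Write the request in stages.

First, budget for a pilot in fed wild types. They receive 0.4 mg/kg colchicine or vehicle by intraperitoneal injection at hours 0 and 24, with tibialis anterior collection at hour 48. State that this regimen generally raises LC3-II in fed animals, that reports vary, and that you will verify it locally before proceeding. Adding mice cannot rescue a comparison in which the drug produces no signal.

Second, request four fed groups, crossing genotype with treatment. Specify that genotypes will be blotted side by side, at about 100 µg per lane, with normalization to a loading control. Define flux as the treated mean minus the vehicle mean, and name the genotype-by-colchicine interaction within each diet as your test.

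Third, derive group size from the pilot. For 80% power at a two-sided 5% level, each group needs roughly 32 × (s/d)² mice, where s is the within-group standard deviation and d is the smallest flux difference worth detecting. Five is enough only when d is very large.

Fourth, request four contingent groups fasted during treatment, to be used if the fed pilot fails or the aim expands to induced flux. Explain that dose escalation is excluded because 0.6 mg/kg can cause deaths. Seek explicit permission for fasting, as a 48-hour fast may take off about 20% of body weight and trigger humane endpoints. Include animals for a closely supervised pilot, with unrestricted water, to establish the minimum fast that gives accumulation.

Finally, allow tissue for electron microscopy counts of autophagic vesicles and for LC3 mRNA, since p62 alone can mislead by rising with fasting. Commit to describing fasted differences as induced flux, and to calling basal flux unresolved if fed controls do not respond.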